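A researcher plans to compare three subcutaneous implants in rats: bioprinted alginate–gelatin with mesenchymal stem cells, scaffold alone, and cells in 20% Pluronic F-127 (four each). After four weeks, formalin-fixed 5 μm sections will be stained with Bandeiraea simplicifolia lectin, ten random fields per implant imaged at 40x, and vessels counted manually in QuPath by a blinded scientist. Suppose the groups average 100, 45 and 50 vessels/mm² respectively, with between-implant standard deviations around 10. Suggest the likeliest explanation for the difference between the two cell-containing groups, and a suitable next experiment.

Mesenchymal stem cells promote vessel growth mainly by secreting factors such as VEGF, so their effect depends on staying alive at the site. Crosslinked alginate can hold them for weeks, whereas Pluronic F-127 is a gel of packed micelles that dissolves in tissue fluid within hours to days.

Manual counting involves judgement, but a blinded observer using the same criteria should make similar errors across groups, which would hardly create a twofold difference. The gap of 50 vessels/mm² is also about seven times its standard error.

The likeliest explanation is that the printed scaffold retains the cells and sustains their local signalling, while cells in Pluronic disperse or die. Scaffold alone gives only 45 vessels/mm², so the material itself does not account for the increase.

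Next, implant equal numbers of luciferase-labelled cells in each carrier, image them on days 1, 3, 7, 14 and 28, and then count vessels. Faster signal loss from Pluronic, with persistence tracking vessel density, would support the retention explanation.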